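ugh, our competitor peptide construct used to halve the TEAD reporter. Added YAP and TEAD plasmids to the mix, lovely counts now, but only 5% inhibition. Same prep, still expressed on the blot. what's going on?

You've most likely swamped the competitor. Extra YAP competes with it and extra TEAD soaks it up, so the same amount of peptide blocks a much smaller fraction of complexes. The reporter or detector could also be saturated, so first check that a tenfold lysate dilution reads tenfold lower.

I'd go back to endogenous YAP and TEAD. If you need more signal, omit TEAD and try 0, 1, 3 and 10 ng of YAP plasmid per 96-well against two or three competitor doses, keeping total DNA constant. Include a nonbinding peptide control and pick the lowest YAP dose with usable counts. Inhibition returning as YAP falls would support swamping.

If that's still too dim, read more lysate, use a NanoLuc reporter, or plate more sparsely to keep endogenous YAP nuclear.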